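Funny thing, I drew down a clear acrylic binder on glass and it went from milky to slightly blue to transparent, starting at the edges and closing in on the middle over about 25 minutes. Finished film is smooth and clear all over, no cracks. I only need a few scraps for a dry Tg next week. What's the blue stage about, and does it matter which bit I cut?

The blue stage is normal latex film formation, and any part of your clear film should do for a dry Tg.

The wet binder looks milky because the polymer particles and the surrounding water have different refractive indices, so they scatter light strongly. As water leaves, the particles pack and deform, and the water pockets between them become much smaller than the wavelength of light. The weak scattering that remains favours short wavelengths, hence the blue. Once the pockets close, the film turns transparent. The thinner edges get there first, so you were watching a drying front move inward. The smooth, uncracked result tells you that you cast above the minimum film formation temperature.

Dryness matters more than position, because a clear film can still hold enough water to lower its Tg. For next week, I would do the following:

- Cut from an evenly thick area a little in from the edge, and lift it with a razor blade. If it is tacky or stretches, a brief spell in the fridge can help.
- Leave the scraps on PTFE or release paper in a desiccator for the week.
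- Stack 5 to 10 mg flat in the pan for good thermal contact, and pierce the lid.
- Heat, cool and reheat from about −50 to 120 °C at 10 °C/min, starting lower if it is a very soft binder. Report the midpoint from the second heating, since the first removes residual moisture and thermal history.

If the binder contains a coalescent, some may remain for weeks and hold the Tg down. In that case, vacuum dry the scraps warm to constant mass if you want the value for the polymer itself.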